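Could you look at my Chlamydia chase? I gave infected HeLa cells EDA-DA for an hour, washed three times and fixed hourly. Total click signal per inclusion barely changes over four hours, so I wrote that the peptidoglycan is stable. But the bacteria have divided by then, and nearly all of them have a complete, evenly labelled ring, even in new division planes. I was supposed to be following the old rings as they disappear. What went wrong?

Most likely, labelling never stopped. Chlamydia keeps incorporating retained or recycled EDA-DA after washing, which would explain complete rings in new division planes. Constant signal can therefore hide rapid turnover.

1. Titrate the probe down and shorten the pulse to 20 to 30 minutes.
2. Wash with warm medium, replacing it again at 10 and 30 minutes.
3. Chase with and without the MreB inhibitor MP265 (125 µM throughout), first confirming that it prevents labelling. Tenfold excess unlabelled D-Ala-D-Ala is a useful comparison, but competes poorly.
4. Fix at 0, 5, 15, 30, 60, 120 and 240 minutes, and measure individual rings too, since inclusion totals hide redistribution. Blocked rings should fade within an hour. Report this as loss during synthesis arrest, since the inhibitor might alter degradation.
5. In spare wells, remove the inhibitor after an hour. Rings returning within 60 minutes without fresh probe reveal stored or recycled label.

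To check for host carryover, pulse and wash uninfected cells, then test their extract on unlabelled infected cultures. Labelled rings indicate a host reservoir, although a negative is inconclusive.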